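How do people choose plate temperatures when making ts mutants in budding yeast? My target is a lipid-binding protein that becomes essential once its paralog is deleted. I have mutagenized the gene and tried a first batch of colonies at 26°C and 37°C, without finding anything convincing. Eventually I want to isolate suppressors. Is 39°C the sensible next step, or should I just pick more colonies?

Add a 35°C plate before doing either. Heat triggers cellular responses that can compensate for a defect, so hotter is not always harsher. In cells without BOI2, certain full-length boi1 alleles are restrictive at 35°C yet grow at 37°C, perhaps because rising PI(4,5)P2 helps an impaired PH domain. A two-temperature screen like yours throws those away.

Replicate to 26°C, 35°C and 37°C, plus 33°C if you can, on shelves you have measured. After two days, save whatever grows at 26°C and fails anywhere warmer, even if it reappears on the hottest plate. Run dilution series against the parent across the range, and select suppressors where the allele really fails. Include empty vector, because upward drift can imitate suppression.

Also carry the library on a centromeric plasmid, delete both chromosomal genes, and shuffle out the wild-type URA3 copy on 5-FOA at 26°C. That route produced the boi1 alleles when integration did not.

This recovery is documented for one gene in one background, so keep 37°C and treat the extra plates as inexpensive insurance.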